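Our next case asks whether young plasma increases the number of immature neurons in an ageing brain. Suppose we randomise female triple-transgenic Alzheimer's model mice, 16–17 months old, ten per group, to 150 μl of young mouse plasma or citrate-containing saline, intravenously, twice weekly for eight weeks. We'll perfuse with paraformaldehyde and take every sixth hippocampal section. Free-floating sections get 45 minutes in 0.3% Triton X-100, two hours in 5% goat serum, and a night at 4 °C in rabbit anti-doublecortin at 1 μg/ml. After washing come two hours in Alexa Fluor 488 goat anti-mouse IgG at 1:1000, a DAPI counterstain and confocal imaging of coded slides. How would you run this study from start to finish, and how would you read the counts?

I start with what indirect staining relies on: a secondary that recognises the primary and ignores the tissue. Here the primary is rabbit and the secondary is anti-mouse, so doublecortin will go essentially unlabelled. Any cross-reaction would be too weak to trust. The secondary will instead find mouse IgG in vessels and leaky tissue, which plasma injections could increase. Green signal could therefore suggest a false benefit, while blank sections would suggest no effect.

I also notice that doublecortin counting works best in young brains, with plentiful immature neurons and little autofluorescence. These mice will probably have only a few cells per section at most, alongside lipofuscin that can mimic them.

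As written, the counts would be uninterpretable. I would switch to cross-adsorbed goat anti-rabbit IgG, preferably far-red, and first validate it on young dentate gyrus and aged sections, including no-primary controls. Then I would randomise, dose for eight weeks, perfuse and stain both groups together, quenching lipofuscin. I would count coded, DAPI-positive, doublecortin-positive cell bodies throughout the subgranular zone and granule layer, multiply by six and compare totals per mouse. A higher count would support more immature neurons, while near-zero counts in both groups would exclude only a substantial increase.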